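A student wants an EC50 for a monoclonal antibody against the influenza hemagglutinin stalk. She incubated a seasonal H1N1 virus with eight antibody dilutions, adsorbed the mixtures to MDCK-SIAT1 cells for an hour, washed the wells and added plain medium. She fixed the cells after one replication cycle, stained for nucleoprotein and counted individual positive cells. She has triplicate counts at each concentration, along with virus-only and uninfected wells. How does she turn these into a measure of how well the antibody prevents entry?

Start with what must happen for something to be counted.

1. Let N be the number of cells that would become infected without antibody. Let e(c) be the fraction of those entry events that still succeed at antibody concentration c. The expected number of initially infected cells is N × e(c).

2. If only multicellular foci are scored, each infection must also spread. Let s(c) be its chance of reaching the required size, relative to an untreated infection. The treated count divided by the untreated count is then e(c) × s(c).

3. A stalk antibody can lower both factors. Washing it away after adsorption pushes s(c) toward one and can raise the EC50 severalfold or more. This is why assays that count multicellular foci should have stalk antibody in the overlay.

4. This student counted individual cells after one cycle. A cell scores whether or not it would ever infect a neighbor, so the spread factor drops out. Her count ratio estimates e(c), the quantity she wants. Preincubation followed by washing was appropriate, and the ordinary calculation applies.

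5. Subtract the mean background count in uninfected wells from every well. Call each corrected treated count T and the corrected virus-only mean U. Since T/U estimates e(c), percent inhibition is 100 × (1 − T/U).

6. Fit inhibition against log concentration with a sigmoid curve. For a response running from zero to complete inhibition, use I = 100 / (1 + 10^[h × (log EC50 − log c)]), where h is the slope and the logarithms are base ten.

7. Confirm that the tested concentrations bracket 50% inhibition and that the replicates agree. Report the EC50 with its confidence interval, the antibody timing and the single-cell readout.

She can use her existing plates, and should label the result as entry inhibition.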